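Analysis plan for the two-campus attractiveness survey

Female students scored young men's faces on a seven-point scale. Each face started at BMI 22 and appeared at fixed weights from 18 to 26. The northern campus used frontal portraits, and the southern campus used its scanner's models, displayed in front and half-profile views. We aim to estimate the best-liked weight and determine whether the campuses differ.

Rating peaks will be fitted and tested against 22 separately by format, because pooling could generalize a slimming preference confined to photographs. Two-view 3D can raise the optimum by roughly one and a half BMI units, whereas comparable rater groups differ little. A campus gap therefore cannot establish different tastes. That expected size rests on limited slider evidence, so a subsample will score both formats in randomized blocks. Their mean paired difference, 3D minus photograph, will be subtracted from southern peaks, with its uncertainty carried into the campus comparison.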